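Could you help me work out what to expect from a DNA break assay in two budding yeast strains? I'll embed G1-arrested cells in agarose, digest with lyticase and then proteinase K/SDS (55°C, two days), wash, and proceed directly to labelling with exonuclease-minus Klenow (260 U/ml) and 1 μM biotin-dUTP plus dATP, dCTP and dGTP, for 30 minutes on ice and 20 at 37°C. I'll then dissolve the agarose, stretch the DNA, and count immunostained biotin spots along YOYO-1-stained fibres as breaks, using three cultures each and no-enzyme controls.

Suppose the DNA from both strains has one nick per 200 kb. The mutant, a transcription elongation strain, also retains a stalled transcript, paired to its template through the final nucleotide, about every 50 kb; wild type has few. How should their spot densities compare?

The thing to consider is what else offers Klenow a paired 3′ hydroxyl. It extends RNA primers as well as DNA, so a transcript paired through its last nucleotide can acquire a biotinylated DNA tail.

Would your preparation remove those transcripts? Lyticase may carry some RNase, but hybridised RNA is relatively protected. Proteinase K and SDS remove the polymerase that was shielding the 3′ end, while agarose and washing leave paired RNA in place. Two days at 55°C could release very short hybrids, but longer ones can survive, and you are supposing they are retained. Even a quarter surviving would double your count.

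During labelling, exonuclease-minus Klenow displaces strands, and the new DNA helps anchor the product through melting and stretching. YOYO-1 and the antibody cannot reveal what primed it, and no-enzyme controls will be blank either way.

I would expect about 5 spots per Mb in wild type and up to 25 in the mutant, roughly fivefold more despite identical nick frequencies. Hybrid loss and merged spots would reduce that somewhat. Before labelling, treat parallel plugs with RNase H plus RNase A in low salt, then wash thoroughly, since RNase H alone can leave extendable primers. Both strains should then approach one spot per 200 kb.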